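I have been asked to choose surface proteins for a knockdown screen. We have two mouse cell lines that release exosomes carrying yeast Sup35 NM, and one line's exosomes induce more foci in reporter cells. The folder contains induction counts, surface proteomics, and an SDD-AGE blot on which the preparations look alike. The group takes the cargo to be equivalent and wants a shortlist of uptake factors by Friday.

My shortlist depends on that equivalence, but SDD-AGE loses SDS-sensitive assemblies and barely resolves small oligomers. Those could differ markedly.

First I will match intact exosomes in PBS for NM and cross-link them before any detergent, using 0.005% glutaraldehyde for 15 minutes at 37°C. After a Tris quench, SDS-PAGE, and blotting, I can compare monomer, oligomer, and larger fractions.

I also need exosomes and lysate containing only soluble NM. Such exosomes can smear when their lysate does not, so I cannot equate smearing with aggregation. If the oligomers differ, cargo remains a candidate explanation.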